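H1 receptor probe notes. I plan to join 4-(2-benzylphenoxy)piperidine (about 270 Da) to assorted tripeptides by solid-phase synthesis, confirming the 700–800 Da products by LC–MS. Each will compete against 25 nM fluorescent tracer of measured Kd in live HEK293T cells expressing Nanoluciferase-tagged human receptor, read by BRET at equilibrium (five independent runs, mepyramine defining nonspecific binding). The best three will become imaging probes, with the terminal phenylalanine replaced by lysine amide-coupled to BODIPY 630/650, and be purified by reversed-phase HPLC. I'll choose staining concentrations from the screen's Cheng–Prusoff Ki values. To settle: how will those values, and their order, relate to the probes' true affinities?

Cheng–Prusoff gives the affinity of the molecule that actually competed. With equilibrium, a measured tracer Kd and little ligand depletion, your screen should give sound Ki values for the unlabelled peptides. The question is whether they survive labelling.

Carrying an affinity over to a labelled version works best for antibodies and large ligands, where the dye is a small addition far from the binding surface. Your compounds lack those properties. BODIPY 630/650 with its usual spacer adds roughly 550 Da, twice the mass of your pharmacophore, and it is very lipophilic. With the piperidine in the orthosteric pocket, a tripeptide leaves the dye within reach of the receptor's vestibule, outer helix surfaces and surrounding lipid. It can act as a second binding element and reposition the linker. You are also removing a phenylalanine whose contacts may have helped determine the ranking.

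These effects needn't be large to matter. About 1.4 kcal/mol changes affinity tenfold, which is well within what such a dye can contribute and probably comparable to the differences among your peptides. Nor will the contribution be constant, because each linker presents the dye differently.

I therefore expect the screen's values and order to predict the probes poorly. My best guess is that the dye will compress or reshuffle the linker differences, with weaker peptides gaining most, although the direction for any one probe needs measuring. Label a more varied set, including a middling and a weak binder, and determine each purified probe's Kd by saturation NanoBRET, with and without mepyramine, checking that binding has plateaued. Choose staining concentrations from those values, starting at roughly one to three times Kd, and select the final probes by displaceable signal over background in images, since microscopy will reveal membrane staining that BRET largely ignores.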